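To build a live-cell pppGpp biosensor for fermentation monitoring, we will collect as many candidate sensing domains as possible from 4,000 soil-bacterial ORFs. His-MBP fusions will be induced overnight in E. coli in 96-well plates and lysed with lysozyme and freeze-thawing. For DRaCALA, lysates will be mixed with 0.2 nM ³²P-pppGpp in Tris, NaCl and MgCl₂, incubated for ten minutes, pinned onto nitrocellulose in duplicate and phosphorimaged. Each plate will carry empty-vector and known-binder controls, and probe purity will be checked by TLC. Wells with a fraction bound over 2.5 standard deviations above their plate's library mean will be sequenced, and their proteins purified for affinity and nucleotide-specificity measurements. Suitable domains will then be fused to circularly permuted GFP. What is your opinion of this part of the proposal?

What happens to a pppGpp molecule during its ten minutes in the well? It meets many GTP-binding proteins that can also capture it, raising the background and, when overexpressed, the plate's spread. Could that hide a selective domain? Logic alone cannot say, but a small amount of experimental data indicates that real binders can miss the cutoff until unlabeled GTP is added, though how often is unknown. The risk applies to modest signals in crude lysates like these. It should be smaller for very strong binders, purified proteins or low-background lysates.

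I would screen every lysate with and without 100 µM GTP and advance hits from either pass, because later specificity tests cannot rescue unpicked wells. First I would confirm that GTP lowers the empty-vector and GTPase signals while sparing a known selective binder.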